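A repression model is supposed to tell you how far a gene's output will fall. For T7 promoters in bacteria, simple models promise too much. Some expression continues however much repressor you supply, for reasons still unproven, and the harder the promoter is driven, the larger this leak becomes.

Geneticists get a related surprise when they disable an enzyme for making biotin and find that the bacteria still grow. The mutant is feeble but plentiful, and a few hundred biotin molecules will satisfy a cell. In each case, something labelled inactive does enough work to matter.

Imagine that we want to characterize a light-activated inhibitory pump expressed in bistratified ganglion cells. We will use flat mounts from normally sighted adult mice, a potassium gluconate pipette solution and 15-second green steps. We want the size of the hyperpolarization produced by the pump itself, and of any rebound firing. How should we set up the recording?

Our stimulus also drives a second pathway, which we must suppress, and suppression may leave a working fraction. Glutamate antagonists would be our repressor or mutation, and any cone signal that got past them would be credited to the pump.

The bacteria can't tell us that signal's direction. As it happens, the customary 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX can leave an OFF response consisting of steady hyperpolarization and an offset burst, which would flatter our pump on both counts. Incompletely blocked GluK1 kainate receptors are the probable source.

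So add 1 μM ACET, which antagonizes those receptors, to the three drugs. Because labs' findings conflict, and silence in population spiking doesn't establish a flat voltage, verify the block in cells of the same type without the pump. Give the full step at your working intensity before and after ACET, examining the last five seconds and the offset. Measure the pump once those controls show neither hyperpolarization nor rebound.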